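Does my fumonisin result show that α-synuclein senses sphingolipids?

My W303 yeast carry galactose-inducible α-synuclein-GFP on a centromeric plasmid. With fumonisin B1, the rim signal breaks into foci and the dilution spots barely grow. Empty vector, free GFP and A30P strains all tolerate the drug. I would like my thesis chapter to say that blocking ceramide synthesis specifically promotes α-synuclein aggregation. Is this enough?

Run a plasma membrane-anchored GFP before you write that sentence. Fumonisin B1 can drive this normally harmless protein into foci in most cells and make it severely toxic, so a general effect could be as large as yours. Your three controls put little load on membrane trafficking and can all miss it.

Put the final nine residues of Ras2 or Ste18 at the very C terminus of GFP, ideally making both versions. Use your existing plasmid and promoter. Check that untreated cells show a fluorescent rim, grow normally and contain about as much of it as of α-synuclein.

Then treat all the strains together, at a dose where free GFP cells grow well. Count foci at about six hours. At about three days, calculate growth with drug divided by growth without it for each strain.

If anchored GFP behaves like α-synuclein, your chapter should describe general mishandling of membrane-targeted proteins, and the foci cannot establish specific aggregation. If α-synuclein fares worse on either readout, that margin alone is your candidate for specificity.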